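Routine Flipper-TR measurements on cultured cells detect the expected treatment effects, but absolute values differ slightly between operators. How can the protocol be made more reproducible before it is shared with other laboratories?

Start by fixing the analysis, because small operator offsets often come from fitting and region selection. Have everyone analyse the same raw files. If they disagree, standardise that first. If they agree, have them image the same dish, then stain parallel dishes, to separate acquisition from sample handling.

The written protocol should specify the following:

- Use one fitting method, typically a biexponential reconvolution with a fixed window and a measured instrument response. State whether you report the long component or the intensity-weighted mean, and set a minimum count, such as 10,000 photons per pooled region.
- Define the focal plane as a height above the coverslip, since membrane adhered to glass can read about 0.25 ns shorter than free membrane. For bottom-plane images, state whether you include the outer 1 to 2 µm, where free membrane curves up through the slice.
- Use a scripted plasma membrane mask, since internalised probe has a shorter lifetime.
- Standardise staining, for example 1 µM for 15 minutes, freshly diluted from single-use aliquots in anhydrous DMSO. Use the same phenol-red-free medium, and specify serum content, washing and an imaging window of about 30 minutes.
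- Fix seeding density, passage range, coating and time since feeding, because these change membrane composition.
- Measure temperature in the dish and limit evaporation, as both lipid packing and osmolality affect the reading.
- Use 485 or 488 nm excitation, a 600/50 nm emission filter and 20 MHz repetition where available. Specify power at the sample and a count rate ceiling to avoid pile-up.

In each session, measure a lifetime standard, such as fresh fluorescein at high pH (about 4.0 ns), along with untreated cells and a defined hyperosmotic shock. The dye checks the instrument, while the shock checks the biological response.

Before sharing, have two or three operators follow the text unaided on three separate days, and set acceptance ranges from their spread. Include an example raw file, mask and expected result. Some offset between laboratories will remain, so make the change from a same-day control the primary outcome, with absolute lifetimes reported alongside.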